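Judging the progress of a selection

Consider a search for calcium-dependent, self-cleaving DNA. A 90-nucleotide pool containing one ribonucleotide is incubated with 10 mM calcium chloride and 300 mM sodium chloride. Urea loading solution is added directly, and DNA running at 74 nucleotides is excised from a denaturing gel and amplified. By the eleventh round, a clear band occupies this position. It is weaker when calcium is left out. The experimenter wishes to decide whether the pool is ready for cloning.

A selection enriches whatever passes its physical test, which here is arrival at a particular place in a gel. Cleavage is one way to arrive. Another is open to certain guanine-rich strands, which use cations from the reaction to form compact structures that withstand 7 M urea. Such strands can increase each round and respond to metal ions, so neither observation establishes catalysis.

Cloning should wait for evidence of scission. The most direct test uses distinct labels on the two sides of the ribonucleotide. Cleavage yields separately labelled pieces of 74 and 16 nucleotides, while folding yields one fast species bearing both labels. Two further tests are useful. When the fast band is eluted, heated free of salt and promptly rerun with markers, intact DNA returns to the 90-nucleotide position. When a pool made without the ribonucleotide still gives the band under the original handling, that band has some cause other than RNA cleavage.

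Prevention belongs in every round. The reaction is quenched with EDTA in twofold molar excess over calcium. The DNA is then precipitated with ethanol and washed with 70% ethanol, because chelation leaves behind sodium, and a few hundred millimolar sodium can fold most of a susceptible sequence. The pellet is taken up in 7 M urea loading buffer containing EDTA and no added salt. Finally, with the gel waiting, the sample is held at 90 °C for five minutes and loaded immediately. Promptness is essential, as salty samples begin refolding within minutes of cooling.

The separate benefits of chelation and precipitation have not been established, nor has formamide been shown to solve the problem, so any altered procedure should be checked with the tests above. A pool already dominated by folded strands is best abandoned in favour of an early one, carried forward with the corrected preparation.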